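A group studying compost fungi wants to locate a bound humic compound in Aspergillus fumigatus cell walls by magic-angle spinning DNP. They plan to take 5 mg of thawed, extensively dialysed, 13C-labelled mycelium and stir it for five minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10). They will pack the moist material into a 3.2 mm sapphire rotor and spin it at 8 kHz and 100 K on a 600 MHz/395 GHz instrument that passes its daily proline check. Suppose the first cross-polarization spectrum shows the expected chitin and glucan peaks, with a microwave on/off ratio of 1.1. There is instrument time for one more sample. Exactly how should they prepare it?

An on/off ratio of 1.1 means that almost none of the observed wall is receiving extra polarisation. The chitin and glucan peaks show that cross-polarisation works, and the proline check argues against a microwave or temperature fault. Fresh 10 mM AMUPol in this solvent should perform well.

Proline, however, is dissolved alongside the radical in a uniform glass. Mycelium is a water-filled tangle, here stirred only briefly in a viscous liquid. Clumps could remain largely unpenetrated, with their interiors freezing as ice while the radical stays outside or is left behind during packing. Spin diffusion carries polarisation over submicrometre distances, far too little to cross a clump.

The mycelium also brings chemistry that proline lacks. Cellular reductants can destroy nitroxides, but thawing and extensive dialysis should have removed most of them. Bound humic material survives dialysis and can donate electrons, although exposure to air should have depleted its strongest reducing groups, and it would need to consume much of a micromole of nitroxide quickly. Humic radicals, iron or melanin could accelerate relaxation, but I would expect partial enhancement to survive while the polysaccharide peaks look normal.

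Poor contact is therefore my leading explanation. More AMUPol would not open the clumps and could add bleaching, while oxidising or stripping the material could alter the very compound they want to locate. Gentle grinding shortens the diffusion path and should preserve molecular contacts within the wall.

They should blot another 5 mg of the dialysed mycelium without drying it, add 50 µL of fresh 10 mM AMUPol in the same 60:30:10 solvent, and grind it gently by hand in a small chilled mortar for 15 minutes, until it is an evenly wetted paste. They should then pack that paste into the sapphire rotor, freeze it promptly and use the same settings. The one check before packing is to inspect a smear under a microscope and grind further if clumps remain. I am moderately confident of a substantial improvement, with humic quenching the main remaining risk.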